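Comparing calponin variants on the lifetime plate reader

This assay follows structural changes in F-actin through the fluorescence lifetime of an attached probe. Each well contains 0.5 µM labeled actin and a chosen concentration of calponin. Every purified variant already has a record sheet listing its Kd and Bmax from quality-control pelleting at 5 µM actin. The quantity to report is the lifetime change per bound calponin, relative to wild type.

1. Cosediment each variant with 0.5 µM actin before interpreting its plate. Record-sheet constants are apparent and may not hold after dilution, whatever instrument reads the response. If true occupancy is half the assumed value, the variant looks half as effective as it is.

2. Reproduce the wells' probe, buffer, temperature and any phalloidin, and include the full dose range, so that the pellets represent the wells. Use 400 µl in place of 40 µl to recover enough actin.

3. Do not let wild type stand in for the others, because one construct can follow predictions while another departs from them.

4. Calculate free calponin as added minus bound. This depletion correction is required for binding fits, but it cannot show whether the constants have changed and does not replace step 1.

5. Plot lifetime change against measured calponin per protomer and compare initial slopes, which give the effect per molecule at low occupancy.

6. File the measured and predicted binding curves together. Support for this precaution is limited, and no standard correction factor exists. Rely on a record sheet only over the range where that variant's curves agree.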